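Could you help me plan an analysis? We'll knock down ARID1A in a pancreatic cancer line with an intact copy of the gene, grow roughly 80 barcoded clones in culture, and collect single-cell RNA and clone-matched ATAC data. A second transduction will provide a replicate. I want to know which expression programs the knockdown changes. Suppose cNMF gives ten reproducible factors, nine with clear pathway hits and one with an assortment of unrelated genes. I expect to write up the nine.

Keep the tenth factor and compare it with factors fitted to shuffled data. In ARID1A-depleted pancreatic cancer cultures, a recurrent factor with no dominant pathway captures real differences among cells, so reporting only nine risks omitting part of your answer. Its coexpression stays weak even at the highest usage, and its top cells resemble one another less than those of coherent programs. This is established in BxPC3, with more tentative matches involving different genes in SW1990 and HPAC.

1. Make each cell's usages sum to one. For all ten factors, take the top 20 genes and top 5% of usage-positive cells.
2. Sample up to 100 of those cells 200 times, calculating median cell-cell and gene-gene Pearson correlations. Repeat the gene calculation in usage percentile bins 0–25, 25–50, 50–75, 75–95 and 95–100.
3. For each clone with at least 20 cells, find the median distance to its centroid in 30 principal components from 2,000 variable genes. Spearman-correlate this dispersion with median usage. The link to expect is modest, and the evidence for it is marginal.
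4. Independently shuffle 1,500 variable genes plus the tenth factor's top 50 across cells and refit ten factors. Do this 30 times, scoring the null factors identically against the observed clone dispersions.
5. For each empirical P value, count null scores at least as extreme as yours, add one, and divide by the number of null scores plus one. Use two sides for similarity and one for dispersion.
6. Look for the factor in your second transduction, matching statistical properties as well as genes, because whether technical factors pass the shuffle test is unsettled. Also correlate clone usage with ATAC peak entropy, reading it alongside depth and mean accessibility, which both affect entropy.

You are looking for lower similarity and stronger dispersion coupling than the null, with usage rising alongside entropy. On that result, write up nine programs and present the tenth as biological signal that does not define a shared state.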